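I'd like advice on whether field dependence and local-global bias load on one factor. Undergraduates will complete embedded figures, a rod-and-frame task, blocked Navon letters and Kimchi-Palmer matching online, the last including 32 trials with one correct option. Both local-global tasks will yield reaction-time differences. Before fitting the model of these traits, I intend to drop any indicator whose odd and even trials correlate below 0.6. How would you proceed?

Consistency within a session and repeatability across sessions can rank these scores oppositely. Young adults' Navon reaction-time bias will probably pass your cutoff, yet its one-week retest is about 0.4. Single-match bias will probably fail, yet retests around 0.7. An uncorrected correlation between short halves sets no ceiling on the full score.

Screen on retest instead. Run 60-75 students twice, seven days apart, and correlate each indicator with itself. Keep single-match bias if it comes out near 0.7, and interpret its loading as specific to matching, which barely tracks Navon bias.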